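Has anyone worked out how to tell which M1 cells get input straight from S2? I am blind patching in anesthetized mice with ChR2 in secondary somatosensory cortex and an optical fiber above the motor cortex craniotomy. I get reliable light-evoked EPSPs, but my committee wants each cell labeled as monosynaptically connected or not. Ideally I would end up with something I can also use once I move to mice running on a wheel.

Best answer: Tetrodotoxin (TTX) by itself will do it. Unlike in slices, direct EPSPs in vivo survive spike block under strong light, so skip the usual 4-aminopyridine and its seizure risk.

Measure onsets using 2 ms flashes near 20 mW. Add 1 mM TTX topically (yes, millimolar, to reach deep neurons), check that current-evoked spikes are gone, and flash again. Cells that still respond are connected.

Use about 15 cells to set a cutoff on pre-drug latency, typically around 5 ms. Provided the groups separate well, that cutoff classifies your running mice's cells without drugs under the same light.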